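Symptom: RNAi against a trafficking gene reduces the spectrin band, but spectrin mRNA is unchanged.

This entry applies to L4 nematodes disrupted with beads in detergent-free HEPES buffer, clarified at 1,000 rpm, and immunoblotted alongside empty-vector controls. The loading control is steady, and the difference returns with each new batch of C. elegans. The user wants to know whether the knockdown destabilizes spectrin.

This pattern can develop during clarification, when membranes and attached cytoskeleton settle out in different proportions from the two samples. An apparent twofold loss can result, and repeating the preparation repeats the bias.

To diagnose it, run three lanes per condition: whole larvae boiled in SDS without spinning, the usual supernatant, and its pellet brought to the same volume. Boil both fractions in sample buffer and load them by equal volume, never equal protein mass. Judge abundance from the whole-larva lanes. If those match while P/(P + S), the pellet's share of signal, rises, spectrin has redistributed.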